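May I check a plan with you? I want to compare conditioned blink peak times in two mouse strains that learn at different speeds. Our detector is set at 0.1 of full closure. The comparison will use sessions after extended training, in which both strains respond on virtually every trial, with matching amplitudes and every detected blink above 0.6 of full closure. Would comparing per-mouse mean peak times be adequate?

Yes. Extra care is needed when one group is still responding weakly, because a 0.1 cutoff anecdotally catches small random movements that might make that group seem poorly timed. In the sessions you will analyze, both strains respond equally often and equally strongly, and nothing detected lies anywhere near the cutoff. Their earlier learning speeds therefore have no bearing on which movements get counted. Calculate each mouse's mean peak latency, compare the strains with mouse as the unit, and report the difference and its confidence interval as planned.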